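Nanoparticle transport assays are meant to show how quickly lung cells pass particles across. Yet air-exposed cell lines cover themselves with different depths of liquid, and a deeper layer possibly delays arrival, making the cells seem slow. Researchers should therefore measure depth and sample each compartment. In general, a reading may reflect something that merely accompanies the property of interest.

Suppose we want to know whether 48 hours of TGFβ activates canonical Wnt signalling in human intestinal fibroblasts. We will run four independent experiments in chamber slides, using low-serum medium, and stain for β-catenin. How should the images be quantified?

Nuclear brightness, like crossing time, has an extra contributor. Overall β-catenin abundance corresponds to liquid depth, although its contribution is established, and cells richer in the protein will look more activated.

TGFβ can increase β-catenin throughout fibroblasts, even the nuclear and dephosphorylated "active" pools, while Wnt transcription stays uninduced. Not every laboratory finds this, so test it. Depth has no validated correction, but a proportional rise in protein can be divided out. Subtract secondary-only backgrounds, then divide each cell's nuclear mean by its cytoplasmic mean, comparing with vehicle within each experiment. Include APC knockdown, which raises this ratio. If TGFβ brightens both compartments and the ratio holds or falls, report accumulation without nuclear enrichment, and confirm the interpretation with AXIN2 expression.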